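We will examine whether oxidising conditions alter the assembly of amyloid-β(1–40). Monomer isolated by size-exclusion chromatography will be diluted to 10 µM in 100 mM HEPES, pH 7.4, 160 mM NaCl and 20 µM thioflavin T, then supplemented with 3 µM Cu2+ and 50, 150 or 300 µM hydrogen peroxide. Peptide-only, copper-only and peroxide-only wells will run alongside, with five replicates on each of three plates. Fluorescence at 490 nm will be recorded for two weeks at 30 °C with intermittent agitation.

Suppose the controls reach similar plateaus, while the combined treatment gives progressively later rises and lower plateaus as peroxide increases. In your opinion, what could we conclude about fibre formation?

Thioflavin T fluoresces when bound to amyloid, so the timing of the rise tracks assembly, while the plateau depends on both the amount of fibre and its brightness with the dye. Copper and peroxide together generate reactive oxidants that neither produces efficiently alone.

Could those oxidants simply be bleaching the dye? The single-reagent controls would miss this, but HEPES is a good hydroxyl radical scavenger and is present in 5,000-fold excess over thioflavin T. It should intercept nearly all radicals that escape into solution, leaving damage concentrated on the peptide that holds the copper. Modest dye loss would also mainly shrink the curves, with little effect on when they rise.

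We could therefore conclude that copper-catalysed oxidation inhibits fibre formation, increasingly so as peroxide rises. The delay is the strongest evidence and is best reported as half-times from normalised curves, compared across the three plates. The lower plateaus are consistent with less fibre forming, though they are not exact measures of mass, since oxidised fibres may bind the dye differently.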